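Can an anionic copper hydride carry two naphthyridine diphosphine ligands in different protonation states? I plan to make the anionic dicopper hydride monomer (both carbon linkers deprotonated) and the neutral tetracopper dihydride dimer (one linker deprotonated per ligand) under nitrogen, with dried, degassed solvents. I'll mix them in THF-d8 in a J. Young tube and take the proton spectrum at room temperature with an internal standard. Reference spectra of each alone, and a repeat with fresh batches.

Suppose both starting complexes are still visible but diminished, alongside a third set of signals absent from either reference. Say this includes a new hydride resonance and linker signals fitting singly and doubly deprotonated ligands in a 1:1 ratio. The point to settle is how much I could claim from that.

Let's call the anionic monomer A and the neutral dimer B2. The proposed reaction is two A plus B2 giving two AB, a tetracopper dihydride monoanion with one ligand of each kind. We might worry that exchange is too slow to reveal it, but that would matter only if nothing new appeared. Here both parents have diminished and a product has grown, and existence does not require equilibrium.

Now, what differs between our mixture and the references? Concentration and ion pairing could move peaks, but we still see both parents beside the third set, so a general medium shift cannot explain it. Mixing could also admit a little moisture, but protonating A simply supplies more B units, and the internal standard lets us check that the parents' losses match the product's gain.

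Could the new linker signals belong to two separate compounds? Moving a proton from B to A merely gives us A and B again. We would need two other species, formed in equal amounts in both batches, with only one new hydride resonance between them. A single mixed complex is much more economical, especially if the hydride integrates to two per ligand pair.

We can therefore claim good solution NMR evidence for an anionic copper hydride carrying one singly and one doubly deprotonated ligand, most reasonably the Cu4H2 monoanion, coexisting with its precursors in THF at room temperature. The distinct linker signals also show that proton exchange between its ligands is slow on the NMR timescale. The nuclearity is inferred from stoichiometry, and the core geometry or an equilibrium constant would need further measurements.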